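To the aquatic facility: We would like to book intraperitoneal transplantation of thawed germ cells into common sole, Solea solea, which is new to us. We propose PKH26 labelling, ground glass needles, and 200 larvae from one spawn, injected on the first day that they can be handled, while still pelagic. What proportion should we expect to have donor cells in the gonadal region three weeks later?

We can't give a reliable figure, partly because your booking picks the host's age by ease of handling. Being injectable and immunologically immature doesn't ensure that an animal can take up a graft. Its target tissue may pass through a short receptive phase that starts later.

For you, that would mean cells reaching the body cavity before the gonad can accommodate them. We suspect that your yield would be low, and that you could wrongly write off the species as a host.

Our reason is its relative, Senegalese sole. There the youngest larvae give roughly one positive in ten or fewer, whereas those beginning metamorphosis, at about ten days and 5.2 mm at 22 °C, give about one in four. Later stages are poor again. The evidence is limited and the mechanism unsettled, so your species needs its own check. Please book a pilot with expendable cells and several spawns, covering pelagic, early metamorphic, late metamorphic and settled larvae. Three-week scores should show whether the onset of metamorphosis is your best injection time too.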